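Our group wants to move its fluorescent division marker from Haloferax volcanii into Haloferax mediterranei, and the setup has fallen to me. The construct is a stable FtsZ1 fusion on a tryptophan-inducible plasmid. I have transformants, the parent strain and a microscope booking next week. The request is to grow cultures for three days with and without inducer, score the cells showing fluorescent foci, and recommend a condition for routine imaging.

Scoring alone won't settle this. In H. volcanii, stationary-phase leakage can make foci just as common without inducer as with it. The uninduced ones, though, are multiple, small and around a tenth as bright, and they disappear after about 12 hours of fresh growth. Continuous induction, even when mild, tends to give one intense, lasting focus that is probably aggregated protein. I could easily call the conditions equivalent, or recommend the one with the clearest clumps.

I don't know that this carries over to our species. Even in H. volcanii the evidence covers one fusion, the backbones weren't matched, and aggregation is only inferred. I'll use one plasmid throughout and measure brightness and persistence myself.

First, I'll verify that the strain or plasmid supplies trpA, so my precultures can go without tryptophan. Feeding an auxotroph would induce it before I began.

Second, I'll dilute into fresh medium and give the uninduced cells 12 to 18 hours to reach a low baseline. Sister cultures will get graded doses up to 0.25 mM at dilution. I'll regrow the three-day induced culture with its tryptophan too.

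Third, I'll find a single exposure that spans a tenfold or greater brightness range with no saturated pixels. Scaling to induced foci may black out the uninduced cells, so I'll add a panel labelled as rescaled. Its ceiling will begin at about a tenth of the induced maximum above background and then follow my measurements.

Fourth, my table will give spot number, area and intensity beside the fraction of cells with foci, with rings in another column. I'll take each cell's mean pixel value, subtract background, and plot it logarithmically alongside the plasmid-free parent.

Finally, I'll compare images from hours 0, 6, 12 and 18. Dim spots giving way to midcell rings would reassure me. If lone bright foci hang on, I'll recommend weaker or shorter induction.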